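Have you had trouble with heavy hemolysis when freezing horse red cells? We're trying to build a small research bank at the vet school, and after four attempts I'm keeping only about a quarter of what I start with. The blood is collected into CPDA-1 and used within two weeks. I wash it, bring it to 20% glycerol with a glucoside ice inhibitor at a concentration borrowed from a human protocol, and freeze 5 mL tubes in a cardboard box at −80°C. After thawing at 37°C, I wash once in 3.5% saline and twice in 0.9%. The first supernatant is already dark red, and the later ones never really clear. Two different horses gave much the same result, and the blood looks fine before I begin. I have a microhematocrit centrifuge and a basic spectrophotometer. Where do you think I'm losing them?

My best bet is freezing injury, because 20% glycerol suits rapid cooling in liquid nitrogen, and the inhibitor may not compensate at −80°C. Try 40% w/v, added gradually, in 1 mL aliquots of fresher blood.

Next comes osmotic shock during washing. Add a quarter volume of 12% saline dropwise, wait three minutes, dilute slowly with 1.6%, then wash in 0.9%.

The glucoside could also lyse horse cells, or worsen freezing injury if incubation is cold or skipped, perhaps through poor uptake. Horse cells may differ from human, so test 5 to 10 minutes at room temperature against your routine. Compare full, quarter and zero doses, since a reduced dose can be worse than none.

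To separate these, measure supernatant hemoglobin at 540 nm against a fully lysed sample after glycerolizing, straight after thawing, and after each wash. Include an unfrozen control. Lysis before freezing implicates the additive or glycerol addition, lysis at thaw implicates ice or the additive, and later losses in the control implicate washing. Plain 40% glycerol is your fallback.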